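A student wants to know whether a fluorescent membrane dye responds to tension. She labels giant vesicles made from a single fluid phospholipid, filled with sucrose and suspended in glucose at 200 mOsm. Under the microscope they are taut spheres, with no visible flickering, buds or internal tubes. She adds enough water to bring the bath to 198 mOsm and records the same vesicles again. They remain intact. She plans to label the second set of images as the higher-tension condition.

Her label is appropriate. Dilution becomes an unreliable guide when the specimen can compensate. Stimulated neutrophil-like cells, for example, can tolerate a halving of osmolarity without a detectable tension increase, possibly through membrane reservoirs or volume regulation. Findings differ among laboratories, so anyone using cells should check each dose by measuring tether force.

A taut lipid sphere has no appreciable spare membrane and no machinery for regulating its volume. Incoming water must stretch the bilayer, and the ordinary calculation applies.

For starting osmolarity C₀ and final osmolarity C, the fractional area increase is at most about (C₀/C)^(2/3) − 1, or 0.7% here. Multiplying by the area stretch modulus, roughly 240 mN/m for common fluid phospholipids, gives a tension increase of up to about 1.6 mN/m. Residual microscopic undulations and internal pressure make the true value somewhat smaller.

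The student should therefore compare each vesicle's dye signal before and after dilution, exclude any that leak, and use an addition of isotonic glucose as her handling control. She does not need to search for a threshold dose.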